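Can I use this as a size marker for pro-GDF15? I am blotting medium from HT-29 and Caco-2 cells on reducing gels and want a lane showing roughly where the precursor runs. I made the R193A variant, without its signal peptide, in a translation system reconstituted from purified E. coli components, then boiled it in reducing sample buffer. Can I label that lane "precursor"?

Best answer: People usually treat a cleavage-site mutant as pure precursor, which can fail because cell lines carry different proteases. R193A expressed in Caco-2 still yields mature-sized protein, possibly through an untested second convertase motif at residues 209–212. Expression in cells therefore calls for a scan for backup sites and a check of each host's medium.

Your marker, however, came from purified translation components and never met a convertase. Go ahead and label it as precursor. It lacks glycans, so it may run slightly below the secreted form.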